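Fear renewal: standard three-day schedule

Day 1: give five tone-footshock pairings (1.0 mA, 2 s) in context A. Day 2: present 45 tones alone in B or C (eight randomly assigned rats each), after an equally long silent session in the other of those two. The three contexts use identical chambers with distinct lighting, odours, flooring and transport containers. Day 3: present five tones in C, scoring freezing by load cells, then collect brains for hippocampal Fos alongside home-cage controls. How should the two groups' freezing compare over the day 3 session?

Extinction leaves the tone-shock memory intact and adds new learning that is retrieved best where extinction took place. Rats extinguished in C are tested in that setting, whereas rats extinguished in B meet the tone outside it.

Could the B group simply be more afraid of chamber C? That would require a difference in their experience of the chamber, but the silent session gives both groups equal time there, and neither was shocked in it. Any fear generalised from A has had the same opportunity to fade. Freezing before the first tone should therefore be low and similar, and a difference that emerges with the tones reflects fear of the tone.

Once the tones begin, the groups should separate. Rats extinguished in C should freeze relatively little, with perhaps some spontaneous recovery. Rats extinguished in B should show renewal, freezing substantially more, most clearly on the early tones, with some decline across the five unreinforced presentations.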